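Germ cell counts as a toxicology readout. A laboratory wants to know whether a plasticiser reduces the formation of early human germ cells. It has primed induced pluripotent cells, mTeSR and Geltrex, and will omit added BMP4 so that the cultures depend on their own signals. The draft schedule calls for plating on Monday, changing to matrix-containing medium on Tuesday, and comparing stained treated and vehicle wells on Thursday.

The matrix addition must move to Monday, about 2 hours after plating. With this early overlay, amnion-like cells arise and induce germ cell fate in their neighbours. Waiting until Tuesday gives epiblast-like cysts or amniotic tissue without germ cell-like cells, so even the vehicle wells would offer nothing for a toxicant to reduce.

Coat wells with 1% Geltrex for at least an hour at 37°C. Plate 30,000 single cells/cm² in mTeSR with 10 µM Y-27632. Two hours later, substitute mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632. The newly plated cells still need this ROCK inhibitor, which is removed 24 hours after plating. Renew the Geltrex medium then and daily thereafter.

On day 3, divide the number of cells positive for TFAP2C, SOX17 and NANOG by the total cell count. Vehicle wells should reach a few percent. Include 500 nM LDN193189 for the first two days as a negative control. Keep the interval between plating and overlay equal across doses, since a delay could be mistaken for toxicity.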